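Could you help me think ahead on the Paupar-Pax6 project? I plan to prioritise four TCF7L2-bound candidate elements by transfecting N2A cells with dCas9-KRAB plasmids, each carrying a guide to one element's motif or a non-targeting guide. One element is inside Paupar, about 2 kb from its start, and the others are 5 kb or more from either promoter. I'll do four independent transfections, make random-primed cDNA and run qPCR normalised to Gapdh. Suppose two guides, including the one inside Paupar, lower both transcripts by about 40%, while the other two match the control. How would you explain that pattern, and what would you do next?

Let's put the distances side by side. Could KRAB recruited anywhere in this region dampen both genes? In a short transfection, its strongest effects usually fall within roughly a kilobase or two, although repressive marks can spread further. To explain our result, regional silencing would have to reach both promoters from two sites while doing nothing from the other two. Provided those inactive guides bind, that is a poor explanation.

The site inside Paupar deserves a closer look. At 2 kb, we are near the edge of direct promoter repression, and bound dCas9 can also obstruct elongation, depending on the strand. Either could contribute to the fall in Paupar. However, neither readily gives an equal fall in Pax6 without a further regulatory link, and we see the same paired response from a site at least 5 kb from either promoter. Shared regulation explains both hits more simply.

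Now we can size the effect. If roughly 50 to 80% of cells are transfected, a bulk decrease of 40% means about 80 to 50% repression in those cells. That is reasonable for silencing an active element. It also means that delivery may be limiting the decrease, so we shouldn't infer that the two elements are equally strong.

We would therefore prioritise the two responsive sites as candidate positive regulatory elements shared by Paupar and Pax6, with the other two ranked lower in N2A cells. Next we would confirm them with independent guides in sorted or selected cells, including guides on both strands and just outside the intragenic element. Then we would make small edits to the TCF7L2 motifs, confirm loss of binding and measure both transcripts, alongside TCF7L2 depletion. KRAB tests the surrounding element, so those last experiments will tell us whether TCF7L2 itself is responsible.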